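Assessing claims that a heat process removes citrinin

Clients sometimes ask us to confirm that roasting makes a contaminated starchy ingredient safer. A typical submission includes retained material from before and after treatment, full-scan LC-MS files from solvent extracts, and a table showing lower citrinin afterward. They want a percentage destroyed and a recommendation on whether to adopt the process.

1. Test for binding before calculating destruction, because solvent extracts miss toxin attached to starch.
2. Prepare a reference by drying 200 µg citrinin with 100 mg wetted soluble starch and heating for an hour at 140 °C. Never substitute methyl glucoside, which can deplete citrinin without visible conjugates and falsely suggest that nothing binds.
3. Release measurable pieces with 100 µL heat-stable α-amylase in 2 mL water at 95 °C for 30 minutes. Include single-ingredient controls to expose interference.
4. Digest 1 g client material likewise, using 200 µL amylase in 4 mL acetate buffer (50 mM, pH 4.9). Follow with 1 mg amyloglucosidase overnight at 55 °C to trim the remaining chains.
5. Clear with acetonitrile and monitor m/z 369.154 → 207.102, also checking 531.207 in the reference. These conjugates have shed water and CO₂, whereas the intact ester scarcely registers.
6. Report citrinin, decarboxycitrinin and conjugates separately. Conjugate identities are tentative, and citrinin-based calibration probably understates them.
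7. Do not certify detoxification, because the conjugates' toxicity is untested.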